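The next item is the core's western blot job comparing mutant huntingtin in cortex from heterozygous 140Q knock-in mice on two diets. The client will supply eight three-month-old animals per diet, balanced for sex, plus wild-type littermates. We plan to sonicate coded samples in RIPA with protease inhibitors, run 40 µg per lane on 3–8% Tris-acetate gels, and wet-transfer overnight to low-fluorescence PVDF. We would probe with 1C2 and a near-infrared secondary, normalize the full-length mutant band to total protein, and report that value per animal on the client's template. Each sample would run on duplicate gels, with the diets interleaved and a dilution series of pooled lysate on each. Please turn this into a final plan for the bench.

If one diet gives a weaker mutant band, we will want to read that as less protein, so we should consider how else the band could fade. Because 1C2 recognizes the expanded glutamine tract, a shorter repeat could give less signal per molecule. Inherited lengths do vary, but a few repeats in roughly 140 should mostly add modest scatter among animals from one colony. Diet could conceivably alter somatic expansion, though there should be too little of that in three-month cortex to imitate a substantial change in abundance.

Could the protein instead be disappearing into aggregates that RIPA leaves behind? That would worry us more in old animals. These are young heterozygotes, and inclusions consist largely of N-terminal fragments, so sonication should recover the full-length protein comparably from both groups. Nor is normal huntingtin likely to contribute much, since its short tract binds 1C2 poorly, and the wild-type littermates will expose any unrelated band at that height.

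That leaves the blot itself. A protein of about 350 kDa can transfer unevenly in ways a total protein stain misses. However, the gel and overnight transfer suit its size, interleaving keeps a poor patch from tracking with diet, and duplicates will reveal disagreement. Saturation at 40 µg could make different groups look alike, but the dilution series will show whether we are in the proportional range. We can be fairly confident that a clear difference would reflect soluble full-length mutant huntingtin, although eight animals per diet may miss a subtle one.

We will go ahead as written. We sonicate the coded samples in RIPA with inhibitors, load 40 µg on duplicate 3–8% Tris-acetate gels with diets interleaved and the pooled series on each, and wet-transfer overnight. We then image total protein, probe with 1C2 and the near-infrared secondary, and enter each animal's mean normalized value on the client's template.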